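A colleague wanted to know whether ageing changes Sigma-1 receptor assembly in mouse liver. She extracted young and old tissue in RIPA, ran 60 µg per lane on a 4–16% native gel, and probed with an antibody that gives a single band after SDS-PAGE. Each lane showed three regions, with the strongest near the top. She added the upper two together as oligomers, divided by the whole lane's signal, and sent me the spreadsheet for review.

My main objection is that the top region is probably not receptor. Heavily loaded RIPA lysate can give a high native band that persists without any Sigma-1 receptor present. Her clean denaturing blot cannot exclude this, since native gels present different epitopes and complexes. If background equals the specific signal, a true 10% oligomer fraction reads as 55%, and any age difference is halved.

She should run knockout liver beside wild type at 25 and 60 µg, accepting only regions that vanish in the knockout. The top should weaken at the lighter load, although fading alone proves nothing. She should also give intact hepatocytes 2 µM of the antagonist BD-1047 for three hours, which should move signal from the bottom region to the middle.

If those controls agree, her oligomer fraction is middle/(middle + bottom), calculated within each lane. Until then, that assignment is provisional, because it rests on one cell line, antibody and buffer, and liver may differ. Her conclusion should refer to receptor that survives extraction, rather than its state in living tissue.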